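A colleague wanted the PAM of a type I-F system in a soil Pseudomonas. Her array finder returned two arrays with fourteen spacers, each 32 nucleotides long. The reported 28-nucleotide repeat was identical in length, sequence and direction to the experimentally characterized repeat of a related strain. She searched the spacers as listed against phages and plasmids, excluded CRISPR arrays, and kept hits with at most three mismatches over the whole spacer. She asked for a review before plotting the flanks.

Go ahead and extract about ten bases on each side of every retained hit, reading from the strand that matches the spacer. The spacers can stay as listed.

Small, automatically annotated arrays cause trouble when the finder reports a shortened repeat and assigns the leftover bases to every spacer. Real targets then gain mismatches, and the flanks can start in the wrong place. Here, however, the reported repeat equals a characterized one from end to end, so there are no leftover bases to account for. The same comparison settles the orientation. Trimming would remove real spacer sequence and displace flanks that are already correct.

Her search was also sound, since excluding arrays removes matches that are not targets, and scoring whole spacers prevents short partial alignments from passing as good hits.

She should now collapse redundant hits and make a logo for each flank. For this type I system, the motif should directly adjoin the protospacer's 5′ end and draw support from several different spacers. She can report it as a predicted PAM, pending an interference assay.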